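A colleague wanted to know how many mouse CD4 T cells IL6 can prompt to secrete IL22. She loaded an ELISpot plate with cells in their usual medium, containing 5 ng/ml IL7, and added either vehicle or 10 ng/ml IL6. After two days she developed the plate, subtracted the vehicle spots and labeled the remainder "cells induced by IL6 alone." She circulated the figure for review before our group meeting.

The label claims more than the plate can show, because every stimulated cell received two cytokines. IL7 can induce little IL22 itself yet amplify the response to IL6. Any spots requiring both would be missing from the vehicle wells and would survive the subtraction.

She should wash the cells, prepare all stimuli without IL7, and test 0, 1, 10 and 50 ng/ml IL6 with and without IL7 restored. At each dose, she should subtract the matching vehicle count. If the increase is consistently larger with IL7 across cell preparations, the combination is more than additive.

Dying cells also leave fewer spots, so she needs parallel wells for viable counts, a second calculation per viable cell, and a known IL22 inducer in both media. If withdrawal harms the cells, she can shorten the incubation or keep the lowest protective IL7 dose and state that condition.

This synergy is known from one mouse lymphoma line and may not apply to her cells. Until she checks, the label should read "induced by IL6 in the presence of IL7."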